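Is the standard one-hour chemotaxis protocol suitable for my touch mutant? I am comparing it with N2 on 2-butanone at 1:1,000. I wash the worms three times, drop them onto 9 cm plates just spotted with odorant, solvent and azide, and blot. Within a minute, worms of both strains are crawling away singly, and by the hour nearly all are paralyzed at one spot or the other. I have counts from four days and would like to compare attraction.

Yes, keep your protocol. The timing becomes a concern when washing leaves one strain in clumps, as it does mec-4 for around 15 minutes. That strain then sets off after the odor has begun to fade, and you would postpone the odorant until all strains had dispersed. Both of yours crawl away singly within a minute, so they already meet the same gradient and need no wait. Work out (odor − control) / (odor + control) for each existing plate and compare the strains as usual, allowing for day-to-day variation.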